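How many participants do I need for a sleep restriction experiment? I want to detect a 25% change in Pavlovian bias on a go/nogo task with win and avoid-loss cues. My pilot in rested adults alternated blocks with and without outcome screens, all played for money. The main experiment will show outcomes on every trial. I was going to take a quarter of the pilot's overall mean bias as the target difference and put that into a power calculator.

Recalculate your baseline from the feedback blocks first. Bias is likely to be higher where outcomes were hidden, perhaps by around 40%. With equal numbers of each block, that would put your pooled mean about a fifth too high. Required sample size scales with the inverse square of the difference, so at the same variance you would recruit roughly 30% too few people.

The evidence behind that figure is slim, so use your pilot to check. Within each block type, compute each person's accuracy contrast: go-to-win + nogo-to-avoid − go-to-avoid − nogo-to-win. Plot those four conditions too. Removing feedback mostly cuts pressing for loss cues, and overall accuracy can even improve, so good performance does not justify pooling. The shift could reflect caution or a weaker sense of control, and the contrast alone cannot decide between them.

Then set d to a quarter of the feedback-block mean and s to its between-person standard deviation. Two independent groups need about 16s²/d² people each for 80% power at a two-sided 5% level. Add a margin, since continuous feedback may differ from interleaved feedback.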